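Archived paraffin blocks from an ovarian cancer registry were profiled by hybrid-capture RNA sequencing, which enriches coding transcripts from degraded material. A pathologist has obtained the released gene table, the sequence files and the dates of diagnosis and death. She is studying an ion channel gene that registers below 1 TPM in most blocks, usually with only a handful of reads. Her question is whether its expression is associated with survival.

Fixed tissue yields short fragments, capture recovers some of them, and software decides which gene each belongs to. Suppose one tumor has three clear reads and four ambiguous ones, while an equally sequenced tumor has five clear reads. A strict pipeline ranks the second higher, and a permissive one may reverse them. Taking logarithms preserves whichever order it is given.

A Cox model compares each patient who dies with those still at risk, so many such reversals can move its estimate in either direction. To see how far, she must vary the processing while holding everything else fixed.

That requirement gives the procedure. She commits to a primary quantification in advance and generates another with a different standard pipeline. Using the same blocks, she measures rank correlation, Pearson correlation and agreement about the median. She removes the difference in units by applying z = (x − mean)/SD to each set of log values, then fits Cox models with identical patients and covariates.

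Both estimates and intervals belong in her paper, with any conflict described as sensitivity to processing. Direct evidence for capture libraries is lacking here, so her agreement figures are the check, although they cannot say which pipeline is right.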